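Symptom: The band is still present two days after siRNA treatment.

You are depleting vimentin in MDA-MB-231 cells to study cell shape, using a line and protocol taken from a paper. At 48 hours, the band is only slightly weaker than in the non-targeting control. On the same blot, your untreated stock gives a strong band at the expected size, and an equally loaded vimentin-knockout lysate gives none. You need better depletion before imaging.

**Diagnosis:** Incomplete delivery or slow protein turnover is the likely cause.

A stubborn band sometimes means that a line borrowed from the literature hardly expresses the target and the antibody is binding something else. With an unverified baseline, you would examine untreated samples from unrelated RNA-seq studies and consider changing lines. Here, the strong band disappears in the knockout lane, so your cells clearly contain vimentin. Keep the line and optimize normally.

**Remedy:**

1. Transfect a proven positive-control siRNA to test delivery. If it fails too, adjust cell density and the amount of transfection reagent.
2. Measure vimentin mRNA at 24 to 48 hours. If delivery works but the message persists, titrate the siRNA or try different ones.
3. If the message falls, blot again at 72 and 96 hours. Existing protein must decay or be diluted by cell division.
4. Image once protein loss is clear. Accept a shape change when independent siRNAs reproduce it and an siRNA-resistant vimentin construct reverses it.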